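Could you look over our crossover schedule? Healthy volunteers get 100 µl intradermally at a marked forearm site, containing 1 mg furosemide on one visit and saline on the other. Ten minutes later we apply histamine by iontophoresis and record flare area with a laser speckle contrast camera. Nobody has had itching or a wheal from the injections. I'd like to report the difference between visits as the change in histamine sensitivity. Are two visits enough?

Make it four, adding one visit for each injection with no histamine. Speckle imaging, like laser Doppler, picks up vasodilation that brings no itch or wheal. On Doppler maps you would expect about 3 cm² from your saline, with furosemide adding 3–4 cm². Your present schedule would count that addition as histamine sensitivity.

Randomise the visit order. Each time, capture about 25 cm² before injecting, then every minute through the ten-minute wait and the whole challenge window, even when no challenge is given. Threshold at that day's baseline pixel mean plus two standard deviations, and measure the contiguous patch around the needle mark.

For each volunteer, work out furosemide minus saline on histamine days, then take away furosemide minus saline on the other days, at identical delays. If little is left, you have no evidence of sensitisation. Be careful with any residue, since two flares sharing skin needn't add neatly.

Please pilot the injection-only visits first. My numbers are rough, not every lab sees the same thing, and your camera may give different areas.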